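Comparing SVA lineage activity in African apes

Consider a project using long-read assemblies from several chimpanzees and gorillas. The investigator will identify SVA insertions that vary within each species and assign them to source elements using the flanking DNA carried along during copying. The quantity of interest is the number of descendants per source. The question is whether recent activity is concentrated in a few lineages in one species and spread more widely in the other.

Transductions in polymorphic SVAs from human assemblies can be as little as 9 bp long, and longer ones may align to several loci. The conventional requirement for 30 bp and a unique hit therefore loses real events in humans. Detection of the very short class has yet to be established in other apes, so it must be tested in each species.

First, collect extra non-poly(A) 3′ sequence lying within each insertion's target-site duplications (TSDs). Select candidate sources by resemblance of the SVA itself, ignoring the segment so that the test is not circular. Compare segments under 30 bp with the sequence immediately after those sources' tails, which includes their TSDs. Repeat with the same number of unrelated SVA tails to estimate chance matching.

Next, examine longer segments with multiple hits. Apply a percent-identity filter, then set aside as origins any hits followed by poly(A) or contained with an SVA in a single TSD pair, since these are themselves copies. If several hits survive, the origin is ambiguous.

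For each species, lower the cutoff to the shortest length at which source matches clearly outnumber unrelated ones. Where the rates are similar, leave the short segments unresolved and compare lineages using the longer ones.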